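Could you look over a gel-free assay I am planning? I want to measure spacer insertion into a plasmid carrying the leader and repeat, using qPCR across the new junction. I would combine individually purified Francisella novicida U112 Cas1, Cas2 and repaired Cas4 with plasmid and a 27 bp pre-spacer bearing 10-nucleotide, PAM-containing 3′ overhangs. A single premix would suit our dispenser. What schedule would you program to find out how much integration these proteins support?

Program two additions, with Cas4 going in first. Cas1 blocks Cas4 from cutting long overhangs, so with hairpin targets in magnesium at 18–30 °C, a single premix of these proteins gives no detectable integration. A Cas4-only step restores it. Your plasmid target goes beyond those conditions, so check the premix before relying on it. Otherwise a flat qPCR trace could make active proteins look dead.

1. Make up 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.

2. Dispense about 10 nM pre-spacer with 5 µM Cas4 and hold the plate at 18 °C for 30 minutes. Keep Cas1 out of this reservoir.

3. Dispense Cas1 to 1 µM and Cas2 to 10 µM, along with the plasmid. Hold at 30 °C for 30 minutes.

4. On the same plate, include your single premix with identical concentrations. Also run a staged reaction with 150 nM hairpin target and 5′-labelled pre-spacer as a reference for denaturing PAGE.

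5. Include catalytically dead Cas4 to exclude contaminating nucleases. Confirm integrase activity by giving Cas1–Cas2 a pre-trimmed pre-spacer, skipping the Cas4 incubation because it would degrade that DNA.

6. Stop with EDTA and proteinase K, then clean up the DNA for qPCR. Use a reaction without integrase to define background.

7. If the staged signal is low, inspect the labelled reference on the gel. Free Cas4 degrades pre-spacers, which junction qPCR cannot distinguish from poor joining. Where substrate is being lost, try a shorter first incubation or a smaller Cas4 dose before changing anything else.

8. Sequence the amplified junctions before claiming PAM removal or correct orientation, since imprecisely shortened DNA could also integrate and amplify.

Make the two-addition program your working method, and treat the premix wells as a test of a shortcut.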